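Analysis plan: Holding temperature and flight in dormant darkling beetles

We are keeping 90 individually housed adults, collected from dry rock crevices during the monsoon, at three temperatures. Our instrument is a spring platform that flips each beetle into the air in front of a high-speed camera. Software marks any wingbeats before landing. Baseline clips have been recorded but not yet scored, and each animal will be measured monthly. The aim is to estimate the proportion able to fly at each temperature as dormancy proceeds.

**Primary outcome.** We will base flight ability on takeoff from a wet tile surrounded by water. The platform is a mechanical toss, and dormant beetles that can fly may make no response to being airborne. No camera can distinguish that indifference from incapacity, so platform scores could falsely show total flight loss at every temperature. Wetness supplies a motive that can persist in dormancy, while the surrounding water prevents departure on foot.

**Measurement.** An earthen tile will sit in a plastic tray, half covered by water, with its exposed face wet and its edges away from the sides. The camera will be aimed at this surface. Although batches of about 20 are usual, we will place beetles singly, in random order, because one takeoff may prompt others.

**Calibration.** Evidence for the tile is qualitative and comes from a single tropical species. We will therefore first assign spare dormant beetles to separate tile and platform groups. As no standard duration exists, our observation window will comfortably exceed the longest delay to takeoff. That window, the water depth and the testing hour will then be fixed.

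**Scoring and summary.** Each record will read "flew," "remained" or "entered water." For every temperature and month, continuing past arousal, we will calculate:

Proportion flying = number flying off the tile / number placed on it.

Water entries will be shown alongside this figure. Monthly records from one beetle will be treated as repeated measures. Flight in a platform clip also demonstrates ability, but a passive fall will never be coded as flightlessness.

**Interpretation.** A session without takeoffs will trigger an apparatus check with active adults, if available, and a different escape stimulus. We will infer muscle degeneration only from dissection. All proportions will be presented as minimum estimates of takeoff ability, with no conclusions about endurance.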